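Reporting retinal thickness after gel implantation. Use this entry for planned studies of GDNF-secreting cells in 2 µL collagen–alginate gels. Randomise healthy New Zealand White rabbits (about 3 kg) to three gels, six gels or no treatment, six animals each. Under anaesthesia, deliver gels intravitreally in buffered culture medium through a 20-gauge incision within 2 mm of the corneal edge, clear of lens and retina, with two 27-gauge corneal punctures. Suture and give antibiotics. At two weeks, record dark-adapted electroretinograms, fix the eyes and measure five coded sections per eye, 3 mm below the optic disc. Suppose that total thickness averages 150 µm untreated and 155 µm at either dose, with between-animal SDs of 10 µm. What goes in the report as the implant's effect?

Sections taken at a fixed position register retinal swelling as thickening and substantial cell loss as thinning. The five sections are averaged for each animal, giving six observations per group. With SDs of 10 µm, the 5 µm difference has a standard error of about 6 µm and a 95% confidence interval of roughly −7 to +17 µm.

Because controls are untreated, the comparison includes surgery and medium as well as the gels. That would matter if there were a change to attribute, or if surgical swelling concealed gel-induced thinning. However, the entry wound is far from the measured site, a little buffered medium is benign, and transient swelling should largely settle by two weeks. Concealment would also require near-equal cancellation at both doses, which is unlikely.

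Report that implantation of three or six gels produced no detectable change in total retinal thickness at two weeks: 155 versus 150 µm, a difference of about 3% (95% interval roughly −5% to +12%), with no difference between doses.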